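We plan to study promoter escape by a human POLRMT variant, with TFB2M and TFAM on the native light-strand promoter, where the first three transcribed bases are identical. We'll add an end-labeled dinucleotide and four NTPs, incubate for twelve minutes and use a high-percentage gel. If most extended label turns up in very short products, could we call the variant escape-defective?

Best answer: You would be reading small products as evidence about an enzyme while starting it on a primer that fits a repeat in two positions. In that arrangement, the primer can generate small products of its own.

Yours does so with normal POLRMT, at least when nucleotides are supplied singly. It slips into a ladder, and can add the +4 base prematurely, probably through misalignment, giving a dead-end trimer. You could therefore assign an escape defect to a perfectly competent variant.

Prime with the 5′-phosphorylated +1 to +3 trinucleotide. For reasons unknown, this homopolymer extends efficiently and specifically, while the safer-looking +2 to +4 trimer works poorly. Verify with wild-type enzyme that the repeated nucleotide alone gives no ladder and that all four NTPs give full-length RNA. Then compare variant and wild type using that primer.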